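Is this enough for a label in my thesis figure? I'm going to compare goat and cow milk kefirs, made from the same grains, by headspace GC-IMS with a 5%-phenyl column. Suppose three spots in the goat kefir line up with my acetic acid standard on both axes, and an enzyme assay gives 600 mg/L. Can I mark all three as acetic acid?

Not yet. One setup can miss hundreds of mg/L in kefir while ethyl acetate and diacetyl produce three lookalike spots. Other labs' results differ, so your column type doesn't decide it. Run all three standards individually, plus similar kefirs assaying at 600 mg/L or more. If those kefirs lack the spots, tentatively relabel whichever match your aroma standards. Only where standards overlap should you heat the drift tube to around 120 °C to shift diacetyl, or try a polar column, checking the standards again afterwards. Leave the spots unlabelled while you check.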